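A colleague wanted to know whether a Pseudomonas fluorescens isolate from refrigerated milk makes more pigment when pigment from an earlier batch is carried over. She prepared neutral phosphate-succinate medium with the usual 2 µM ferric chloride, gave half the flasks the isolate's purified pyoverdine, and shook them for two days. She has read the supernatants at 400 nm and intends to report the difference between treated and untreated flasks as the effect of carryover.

That difference cannot settle whether pyoverdine stimulates its own production. Ferric chloride is poorly available in this medium, so her untreated cells are probably already producing heavily. Added pyoverdine delivers iron, which can make a true inducer look inhibitory.

She should repeat the work with freshly dissolved, filter-sterilized ferrous sulfate at 2 µM. Even with shaking and no chelator, this can hold synthesis down for two days. The pyoverdine, at 0, 1 or 10 µM, should enter the iron-free medium first, so that it can bind the iron before precipitation. Ferric flasks can run alongside. After two days, net synthesis in µM is A400/0.019 minus the dose, using a 1 cm path.

The evidence for this salt effect comes from one P. putida strain, so she must confirm that her untreated ferrous cultures grow with almost no pigment. If they do not, she should titrate to the lowest repressing iron level. Stimulation at 1 µM pyoverdine would argue against mere iron withholding, provided the remaining 1 µM iron represses when tested alone.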